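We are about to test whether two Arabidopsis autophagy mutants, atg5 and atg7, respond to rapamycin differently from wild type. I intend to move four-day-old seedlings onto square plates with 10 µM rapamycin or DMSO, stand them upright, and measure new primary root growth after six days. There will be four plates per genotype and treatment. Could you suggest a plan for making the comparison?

Add a brief visit to the plates each day. Roots can regain their normal growth rate after only a day or two on rapamycin, perhaps because it comes out of solution. By day six, genotypes that initially responded quite differently could look alike. Support for this is narrow, and your medium may behave otherwise, so follow these steps to find out.

1. Score the tip positions on the plastic at transfer and at 24-hour intervals, noting any precipitate.
2. Scan at the end and measure each day's segment.
3. Within each genotype, divide the mean segment on rapamycin by the mean segment on DMSO for the matching day, and plot these ratios.
4. If they head back to 1, select the same early days for all three genotypes, probably the first two. If they stay low, keep your totals.
5. Test genotype by treatment on log growth over that period, with plate as a random effect.

Include plates with about 0.6 µM AZD-8055 too. If that keeps inhibiting while rapamycin stops, suspect the compound before concluding that the plants are resistant.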